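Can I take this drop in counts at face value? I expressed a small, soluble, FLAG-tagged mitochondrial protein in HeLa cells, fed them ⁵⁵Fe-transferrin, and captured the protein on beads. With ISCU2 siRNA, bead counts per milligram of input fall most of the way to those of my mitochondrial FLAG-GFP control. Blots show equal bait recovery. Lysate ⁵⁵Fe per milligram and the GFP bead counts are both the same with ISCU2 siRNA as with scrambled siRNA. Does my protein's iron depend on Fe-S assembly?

Yes, the ordinary reading holds here.

ISCU2 knockdown causes trouble when cells respond as though starved of iron and load their mitochondria with extra label. That iron probably aggregates and comes down with the beads, so a large complex can give higher counts even while losing a real cluster. In that case, you would deplete the cluster-ligating subunits instead.

Your lysate iron and GFP bead counts did not move, however. There is no extra background to hide anything, and equal bait recovery rules out simple loss of the protein.

Go ahead as planned. Divide bead counts by input protein for each sample, plot the GFP control alongside the bait, and compare the two siRNA treatments across independent replicates. Report that iron binding depends on ISCU2, which supports an Fe-S cluster. Assigning the cluster type will take spectroscopy or a structure.

Labs have had mixed experiences with this knockdown, so keep checking lysate iron and control beads in each repeat, especially if you deplete for longer.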